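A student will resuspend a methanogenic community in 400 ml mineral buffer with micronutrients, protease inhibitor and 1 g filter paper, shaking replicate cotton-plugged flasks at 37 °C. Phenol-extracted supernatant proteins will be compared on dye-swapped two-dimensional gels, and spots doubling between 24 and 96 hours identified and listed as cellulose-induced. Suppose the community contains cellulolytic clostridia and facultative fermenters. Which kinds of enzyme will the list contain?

Cellulose breakdown in a methanogenic community depends mainly on strict anaerobes such as clostridia, which need oxygen-free, reducing conditions to grow and make cellulases. A cotton plug admits air, and shaking continually dissolves it in the medium.

Brief oxygen exposure during transfer would matter little if anaerobic conditions followed, since both samples would share it and the response should fade. Here, however, aeration lasts all 96 hours, with no reducing agent. Facultative organisms can sometimes protect anaerobes by consuming oxygen, but mineral buffer and insoluble paper give them little readily usable fuel to keep pace with shaking. The clostridia will probably be largely inactive or dying, except perhaps inside clumps.

The list will therefore probably be dominated by proteins from oxygen-tolerant survivors: superoxide dismutase, catalase, peroxiredoxins, oxidases and other enzymes of aerobic metabolism and nutrient scavenging. Cytoplasmic enzymes released by lysis, including glycolytic ones, will also accumulate, helped by the protease inhibitor. Few, if any, of the expected clostridial endoglucanases, cellobiohydrolases and xylanases should increase.

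Calling these spots cellulose-induced would be wrong. Both time points contain paper, so the comparison reflects time spent aerated and starving, and dye swapping corrects only labelling bias. The student should use sealed bottles of pre-reduced medium under N₂/CO₂, transfer the cells anaerobically, and compare cultures with and without paper at matched times.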